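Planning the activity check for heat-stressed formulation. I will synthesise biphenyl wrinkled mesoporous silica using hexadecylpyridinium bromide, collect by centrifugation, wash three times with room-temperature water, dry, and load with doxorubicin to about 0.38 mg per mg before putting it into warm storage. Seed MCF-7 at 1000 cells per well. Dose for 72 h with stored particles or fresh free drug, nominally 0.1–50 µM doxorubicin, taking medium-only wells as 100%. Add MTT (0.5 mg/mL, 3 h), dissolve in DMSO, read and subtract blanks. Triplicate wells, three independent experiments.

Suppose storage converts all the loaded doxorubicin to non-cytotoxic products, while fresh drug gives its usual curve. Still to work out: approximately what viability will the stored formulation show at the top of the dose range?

The obvious expectation is about 100% viability, since no active doxorubicin remains. That requires a harmless carrier, though, and this preparation has no template extraction. Three room-temperature water washes will leave much of the hexadecylpyridinium in the pores, and it is a membrane-disrupting cationic surfactant.

Is there enough to matter? At the top dose, 50 µM doxorubicin is about 28 µg/mL, which brings roughly 75 µg/mL of carrier. If residual surfactant makes up, as a rough guess, 10–30% of that, the wells receive about 20–60 µM. Low micromolar concentrations are cytotoxic, so even partial leaching into the medium over 72 h should kill such sparse cultures. Medium-only wells would not reveal the cause, and the killing would look like preserved drug activity.

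I should extract the template with acidified ethanol or ethanolic ammonium nitrate before loading, confirm removal, and include stored, unloaded particles at matching masses. As the plan stands, I expect viability near zero at the top dose, even with all the doxorubicin destroyed.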